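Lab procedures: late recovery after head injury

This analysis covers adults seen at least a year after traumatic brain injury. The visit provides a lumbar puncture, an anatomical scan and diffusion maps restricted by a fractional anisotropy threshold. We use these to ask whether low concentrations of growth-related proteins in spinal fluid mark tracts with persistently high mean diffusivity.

1. Obtain total ventricular volume, because enlargement may both dilute proteins and contaminate tract voxels with fluid. Thresholding and correcting for white matter volume cannot exclude this.
2. Regress it on intracranial volume and standardize the residual, to allow for head size.
3. Refit every protein–tract model with that residual on unchanged patients, since proteins may differ in sensitivity.
4. Log both coefficients with intervals. Describe a large drop as inseparable from enlargement, because true injury also expands ventricles.
5. Plot the residual against both measures, as the supporting evidence is slim and comes from aging.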